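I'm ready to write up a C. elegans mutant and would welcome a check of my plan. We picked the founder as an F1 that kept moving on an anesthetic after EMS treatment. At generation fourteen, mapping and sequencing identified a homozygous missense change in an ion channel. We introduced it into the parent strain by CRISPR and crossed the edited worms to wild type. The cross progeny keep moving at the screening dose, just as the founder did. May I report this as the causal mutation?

Your cross progeny carry one edited copy in a clean background and reproduce the founder's phenotype, so yes, report a dominant causal allele.

A late stock can mislead when an F1 needed two recessive mutations together, after which one became fixed and its partner in an essential gene was lost. That possibility calls for sequencing the earliest stock and retaining heterozygous variants. Here, one heterozygous change already accounts for the founder, so a partner search is unnecessary. Present the mapping, the variant and the reconstruction with its wild-type controls, and go ahead with the manuscript.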